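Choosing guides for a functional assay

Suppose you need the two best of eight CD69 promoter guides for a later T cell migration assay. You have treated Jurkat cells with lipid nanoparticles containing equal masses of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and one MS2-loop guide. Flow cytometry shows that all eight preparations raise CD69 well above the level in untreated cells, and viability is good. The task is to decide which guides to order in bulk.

These data cannot support a shortlist, because surplus MPH can activate a promoter without a targeting guide, making inactive guides look effective. First reset the dCas9-VP64 : MPH : guide mass ratio to 0.8 : 0.00625 : 1, about 80, 0.6 and 100 ng per 100,000 cells. This starting point has limited support, so vary MPH alone from 100 to 0.1 ng, plus zero. At each dose, subtract the percentage positive with a scrambled MS2-loop guide from that with a targeting guide. Rank all eight at the lowest dose that nearly maximises this difference while scrambled cells resemble untreated cells.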